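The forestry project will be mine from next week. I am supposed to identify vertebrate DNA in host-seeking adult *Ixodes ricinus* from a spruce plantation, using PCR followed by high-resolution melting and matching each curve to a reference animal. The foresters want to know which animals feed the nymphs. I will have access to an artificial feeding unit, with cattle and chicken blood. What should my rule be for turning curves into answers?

Most people would keep the clean, single-species curves and call each one the nymphal host. But a lone host can be the earlier one. Among membrane-fed laboratory *I. ricinus*, some adults show their larval host, sometimes with no trace of the nymphal host. That is known from quantitative PCR and reverse line blots, and labs disagree, so I need my own answer for melting curves. If they behave alike, I would credit animals that feed larvae with feeding nymphs.

I will feed larvae chicken blood, give them cattle blood as nymphs, and test the adults, some soon after molting. Controls will get cattle blood both times.

Chicken curves above the control level will end stage assignment. If controls show chicken just as often, I will sort out contamination or specificity and repeat. Hardly any host curves would leave the matter open. Plenty of cattle and no chicken would justify nymphal calls for this assay and the hosts and ages tested.

Short of that, the foresters get each host listed as coming from either immature stage.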